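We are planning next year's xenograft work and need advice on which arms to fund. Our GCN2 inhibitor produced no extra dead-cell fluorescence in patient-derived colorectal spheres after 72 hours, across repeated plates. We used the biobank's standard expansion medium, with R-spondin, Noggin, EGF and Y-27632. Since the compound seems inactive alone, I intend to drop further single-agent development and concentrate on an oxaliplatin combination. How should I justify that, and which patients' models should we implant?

Hold that decision for about a week of culture work. At present you can justify only “no killing detected in the presence of Y-27632; sensitivity undetermined.” This anti-death additive can wipe out the core killing that a GCN2 inhibitor produces alone, and it would do so on every repeat plate.

The effect is not universal, and killing with oxaliplatin can occur despite the additive. The evidence is also narrow, with mixed results between laboratories, so find out what happens with your compound.

1. Give the spheres around three days to tighten, then wash off Y-27632. Document the procedure, as no required washout time is known. Retain full nutrients, because gradients within the sphere already stress the core.
2. Run the comparison that matters most. Each patient needs a drug and vehicle pair with the additive and another without it. Confirm that removal itself does not harm, shrink or loosen the spheres.
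3. After 72 hours, stain live and dead cells. Take integrated density − (object area × mean background) for the dead stain, keeping core and rim apart. Drug-dependent death in only the additive-free pair means your screen hid a response.
4. Obtain TP53 genotypes and include a known wild-type responder. Tumours without functional TP53 may remain unaffected.
5. Verify apoptotic cores using cleaved caspase-3 or cleaved PARP.
6. Where killing is still absent, establish drug activity through blockade of starvation-induced ATF4. Base no funding decision on glutamine restriction, where labs report opposite effects on survival. Exploring it requires a starved vehicle, attention to protection, and knockdown confirmation.
7. Assess proliferation separately and compare with knockdown. GCN2 can sustain growth without ATF4, and not all inhibitors slow it.

Models that respond after washout are your best candidates for single-agent xenografts.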